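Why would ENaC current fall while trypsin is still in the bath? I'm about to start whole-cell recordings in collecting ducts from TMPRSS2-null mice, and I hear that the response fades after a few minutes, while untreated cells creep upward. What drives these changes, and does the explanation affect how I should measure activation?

The fall might reflect channel degradation or feedback inhibition from sodium entry, and the upward creep is unexplained. You measure the same way regardless. With 20 µg/ml trypsin, responses usually peak within 3–5 minutes, so late readings understate activation, while creep inflates before-and-after ratios.

Confirm timing and drift in each segment and genotype. Then cycle amiloride on and off, and divide the amiloride-sensitive current three minutes after adding trypsin by that one minute before. Subtract the mean of the same ratio from matching cells given a mock exchange on that schedule.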